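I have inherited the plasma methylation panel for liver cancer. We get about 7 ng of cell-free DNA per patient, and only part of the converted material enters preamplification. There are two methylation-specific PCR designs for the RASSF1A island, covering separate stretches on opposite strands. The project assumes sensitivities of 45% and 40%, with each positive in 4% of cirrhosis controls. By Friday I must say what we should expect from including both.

Two assays on one island read different molecules when the DNA is in short pieces and bisulfite has separated the strands. With only a few tumor copies present, one target can reach the tube while the other does not. Preamplification cannot rescue an absent template, so simply quoting 45% would probably undersell the pair.

I should begin with independence: 0.45 + 0.40 − 0.45 × 0.40 = 0.67. Both assays depend on how much the tumor sheds, so I will keep about 70% of the gain over the better one: 0.45 + 0.7 × 0.22, or about 60%. The same arithmetic takes false positives from 4% to nearly 7%.

I will run both on everyone, accept either signal, and enter the stronger one into the panel so that the island counts once. The panel threshold will then need rechecking.

That 70% comes from limited urine data and may not suit plasma. I need a pilot with patient plasma, since cell line DNA fragments differently. Dividing the observed gain by the gain under independence will give me our own factor.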